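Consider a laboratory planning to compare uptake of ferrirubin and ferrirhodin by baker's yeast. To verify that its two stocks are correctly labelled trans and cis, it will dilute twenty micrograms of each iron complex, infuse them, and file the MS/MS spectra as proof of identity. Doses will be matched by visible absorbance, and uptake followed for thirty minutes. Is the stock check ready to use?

Unequal dosing is the familiar hazard in such comparisons, and the absorbance matching deals with it. Less obvious is whether the identity check could ever fail. A mislabelled isomer has the correct mass, and in some chemical forms it gives the expected fragments as well.

That is true of these ferric complexes. Swapped stocks, or two vials of the same compound, could pass. The laboratory might then reverse the yeast's preference, or conclude that it has none.

The check should be run on iron-free aliquots, for which MS/MS does reveal geometry. This is known from observation of a few compounds and remains unexplained. Starting with a trial portion, warm each aqueous aliquot to 60 °C with excess 8-hydroxyquinoline for 30 minutes. Extract five times with chloroform, desalt the aqueous phase on C18, and fragment [M+H]⁺ at m/z 958.47.

Accept the ferrirubin stock if its ligand gives a strong peak at 828.399, formed by losing an internal hydroxyornithine (130.074 Da) and none of the three acyl groups. Accept the ferrirhodin stock if its ligand chiefly loses acyl units of 112.052 Da, giving 846.42, 734.37 and 622.32.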